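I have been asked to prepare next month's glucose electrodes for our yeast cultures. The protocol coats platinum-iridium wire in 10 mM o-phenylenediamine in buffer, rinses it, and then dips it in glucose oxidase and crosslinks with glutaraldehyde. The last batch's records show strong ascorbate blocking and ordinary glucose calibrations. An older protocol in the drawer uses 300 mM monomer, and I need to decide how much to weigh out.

I will keep the 10 mM bath and calibrate as usual. Dilute monomer is a concern when the growing film has to capture glucose oxidase from the bath, because it can seal well while holding little active enzyme. Even there, laboratories disagree, so I would check against 300 mM controls. Our enzyme goes on after polymerization, however. The film only has to exclude ascorbate and pass peroxide, and a few millimolar monomer makes a good barrier. Routine glucose and ascorbate measurements on the new batch will be enough.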